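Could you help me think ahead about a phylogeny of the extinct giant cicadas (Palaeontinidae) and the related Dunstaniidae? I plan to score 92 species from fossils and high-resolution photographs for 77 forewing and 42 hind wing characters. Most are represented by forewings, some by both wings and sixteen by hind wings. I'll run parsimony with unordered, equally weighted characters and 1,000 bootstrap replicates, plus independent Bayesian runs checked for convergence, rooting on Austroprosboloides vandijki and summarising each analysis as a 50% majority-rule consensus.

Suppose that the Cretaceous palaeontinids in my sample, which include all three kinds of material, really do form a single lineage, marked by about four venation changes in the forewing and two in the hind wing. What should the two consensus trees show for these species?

My first thought is that these species differ in which wing was preserved as well as in ancestry. A forewing-only species and a hind-wing-only species share no scored characters, so could the Cretaceous lineage split by type of material? Neither method treats shared missing entries as similarity, and the Cretaceous species with both wings connect the two character sets. Isolated forewings join them through four changes and isolated hind wings through two. Moving a hind wing far from the group would require those two states to be unpreserved or contradicted by comparable convergence. That could happen to a poor specimen, but I see no reason to expect it generally.

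Next I wonder whether the signal survives resampling. A bootstrap replicate omits both hind wing characters roughly 13% of the time, and all four forewing characters roughly 2% of the time. About 85% of replicates therefore keep evidence for both kinds of fossil. Actual support will be lower, because of homoplasy and because an incomplete older species close to the lineage's origin can slip among its basal members at no cost. Still, there is a reasonable margin above 50%, and fragments that wander within the group don't reduce support for the group itself.

I therefore expect both consensus trees to show the Cretaceous species as one clade nested among the older palaeontinids, including those known only from hind wings. Bootstrap support will probably be modest and the posterior probability higher, with polytomies inside the clade where fragments can't be placed relative to each other. I would run the analyses as planned, coding unpreserved wings as missing. If that node proves weak, I would prune unstable species from the saved trees and recompute the consensus to see which are responsible.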